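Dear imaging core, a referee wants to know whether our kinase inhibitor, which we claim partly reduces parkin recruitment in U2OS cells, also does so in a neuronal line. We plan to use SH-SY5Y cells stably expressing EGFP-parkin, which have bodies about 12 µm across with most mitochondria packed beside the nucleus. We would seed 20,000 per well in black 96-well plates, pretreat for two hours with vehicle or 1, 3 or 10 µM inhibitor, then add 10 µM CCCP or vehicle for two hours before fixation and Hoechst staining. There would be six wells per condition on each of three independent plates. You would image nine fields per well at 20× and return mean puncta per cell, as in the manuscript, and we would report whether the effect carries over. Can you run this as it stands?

The seeding density is reasonable for cells this small, and Hoechst should let us separate neighbors. Two hours of 10 µM CCCP is a conventional stimulus for overexpressed parkin, and your wells without CCCP will reveal inhibitor fluorescence or aggregation caused by the compound alone. Three independent plates also give reasonable replication.

After depolarization, parkin leaves the cytosol and coats mitochondria. In flat U2OS cells, many of those are far enough apart to count. In yours, they start packed beside a nucleus that fills much of a 12 µm body, and parkin recruitment tends to draw them closer still. A typical 20× objective resolves roughly 0.5 to 1 µm laterally and several microns in depth, so neighboring coated mitochondria could easily become one or two bright patches.

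The software then turns each patch into a count, largely regardless of how much parkin it holds. A cluster with half as much parkin could still score as one object, hiding exactly the partial reduction you claim. Weaker, patchier recruitment could even split it into several spots and raise the count. More wells would not fix this, and a clear difference between CCCP and vehicle would show only that we can detect recruitment, without showing that we can grade it. You would risk telling the referee that the effect fails to carry over because of cell geometry.

Higher magnification would help, although tightly packed mitochondria can still merge. Measuring how much parkin has moved avoids having to separate them.

I would therefore keep your treatments but replace puncta per cell with the ratio of mitochondrial to cytosolic EGFP intensity, using a TOM20 stain and confocal imaging at 40× or higher. Before the three plates, run one short CCCP time course to confirm that the ratio distinguishes intermediate from full recruitment. I am confident this is the safer measurement, though whether the inhibitor works in SH-SY5Y remains open.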